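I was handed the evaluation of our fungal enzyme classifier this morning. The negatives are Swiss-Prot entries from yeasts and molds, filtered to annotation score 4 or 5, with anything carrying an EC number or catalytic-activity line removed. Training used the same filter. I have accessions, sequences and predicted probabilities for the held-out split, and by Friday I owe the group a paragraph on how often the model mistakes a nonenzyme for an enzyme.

An annotation score tells me how much has been recorded, and catalysis can be recorded outside the two fields we filtered on. So if I simply count flags, I may be charging the model for correct answers.

I need current names, families, reactions, EC numbers, Gene Ontology terms, qualifiers and cautions for every negative. Looking up only flagged ones would leave me nothing to compare against.

I'll hide the probabilities and write ordered rules, catching inhibitors, pseudoenzymes and noncatalytic subunits first. Then explicit catalytic annotation means enzyme, and a suggestive name or family means likely enzyme. Nonenzyme has to be earned by a known noncatalytic role with no catalytic evidence. Everything else is uncertain. I should read a sample of each before freezing the rules.

Then I'll tabulate count, mean probability and fraction flagged per grade. Enrichment in the enzyme grades would implicate our labels, although homology-based annotations could share the model's mistakes. Friday's paragraph gets three rates: all proteins lacking enzyme annotation, supported nonenzymes, and supported nonenzymes plus uncertain entries.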